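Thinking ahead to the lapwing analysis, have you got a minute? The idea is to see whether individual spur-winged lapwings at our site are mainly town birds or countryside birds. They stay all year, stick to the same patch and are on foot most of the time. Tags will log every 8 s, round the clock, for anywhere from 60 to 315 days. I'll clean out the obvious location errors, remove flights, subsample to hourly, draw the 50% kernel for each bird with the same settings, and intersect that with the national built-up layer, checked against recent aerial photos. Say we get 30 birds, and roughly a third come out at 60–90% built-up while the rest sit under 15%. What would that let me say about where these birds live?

Each processing step discards something, so the question is whether it discards one habitat preferentially. Hourly thinning leaves up to roughly 1,400 to 7,500 positions per bird, spread across day and night. That is ample for a resident's core area. Brief visits may be missed, but they would barely affect a 50% kernel, and the interval would have to coincide with a tightly repeated hourly routine to bias it. Removing flights costs little in a bird that mostly walks, and usefully excludes ground merely flown over.

Kernel smoothing also spreads locations across habitat boundaries, so a bird living at a village edge can acquire some built-up area it never uses. This might move individual values by several percentage points, but is unlikely to create a gap from 15% to 60%, especially with common settings and a map checked against photographs.

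The result would support saying that about ten of the thirty birds have core ranges mainly within built-up land, while about twenty have cores almost entirely outside it, so calling them town and countryside birds is justified for the periods tracked. The percentages describe core area, leaving room for excursions elsewhere, and the one-third share describes the tagged sample, since it depends on where birds were caught.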